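A hasty reader takes fluorescence transfer between two neuronal fusion proteins to mean that a synapse can release transmitter. Yet cutting their third partner stops release while terminals keep signalling, probably because the pair still associates.

Likewise, channels cast in a water-softening composite look excellent when peeled from the mould, but lose much of their depth during soaking and sealing. Both inspections precede the hardest requirement.

**Exercise.**

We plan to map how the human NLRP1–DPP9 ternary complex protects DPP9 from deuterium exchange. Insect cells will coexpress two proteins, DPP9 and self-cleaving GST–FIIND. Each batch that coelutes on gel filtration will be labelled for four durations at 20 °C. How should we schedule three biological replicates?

**Solution.** Batches qualify by association, which can survive when a later assembly step fails. Coelution resembles the glowing terminal or unsealed channel, and the further requirement is a free copy of FIIND's UPA subdomain. All three replicates could map mostly bare DPP9.

Cleaved FIIND stays tightly assembled and can release too little UPA, leaving a weak binary complex that dissociates on dilution. Laboratories differ on this, so schedule a pilot first. Prepare batches with and without a third virus encoding SUMO fused directly to UPA at residue 1213. Run size-exclusion chromatography with light scattering (SEC–MALS) at 0.5–1 mg/ml. Bare DPP9 dimer gives 190–200 kDa. Book the replicates once a recipe gives a leading peak of 250–265 kDa.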